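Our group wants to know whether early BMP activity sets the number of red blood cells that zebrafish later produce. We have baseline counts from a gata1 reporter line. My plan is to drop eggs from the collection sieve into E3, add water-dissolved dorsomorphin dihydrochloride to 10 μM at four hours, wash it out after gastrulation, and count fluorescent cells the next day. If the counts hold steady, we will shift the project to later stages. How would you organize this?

The change that matters most is to dechorionate before treatment. With chorions left on, your regimen is said to lose much of its dorsalizing effect. Steady counts might then reflect poor inhibition, and you would abandon the early window for the wrong reason.

An hour before dosing, put all embryos, controls included, into pronase at 0.5 mg/mL. Watch for the first chorions to crumple, then change the E3 three times. Prepare extras, avoid exposing them to air, and use smooth glass pipettes and dishes lined with a little agarose.

At four hours, move groups of about 30 into 10 μM drug or the water control. Keep them dark at 28°C and wash out as planned.

Look for elongated bodies during early somitogenesis before trusting any blood counts. The change should be moderate. If it is barely visible, make sure removal preceded dosing before trying more compound, since higher concentrations invite off-target effects.

This advice traces to one group's qualitative observation. Running intact clutchmates alongside, with and without inhibitor, will show how much it matters in your hands.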